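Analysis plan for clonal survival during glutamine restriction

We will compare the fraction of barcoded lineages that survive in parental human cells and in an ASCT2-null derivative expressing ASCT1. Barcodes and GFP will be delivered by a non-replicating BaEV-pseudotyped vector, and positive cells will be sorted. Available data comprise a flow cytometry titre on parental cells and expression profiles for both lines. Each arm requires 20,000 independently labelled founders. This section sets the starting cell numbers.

Founder numbers will be based on transduction measured in each line. Human ASCT1 supports BaEV entry so poorly that the parental titre could overstate knockout labelling about a thousandfold. The resulting shortage of barcodes could be mistaken for lineage loss.

We will switch both arms to VSV-G if possible. Otherwise, we will pilot several doses on the exact knockout clone, with identically treated parental and ASCT1/ASCT2 double-knockout controls, counting about 100 positives. The published basis for the expected gap is narrow, so these measurements will govern the design.

From the background-subtracted positive fraction f and nominal multiplicity of infection (MOI), we will calculate r = −ln(1 − f)/MOI. Predictions using f = 1 − exp(−r × MOI) will stay within the tested range.

Starting cells will equal 20,000/(f × recovery). If f is 0.001 and recovery is 50%, we will need 40 million. If that is impractical, we will change the delivery method, because expanding a few positives creates no new founders. Survival will be calculated against barcodes observed at baseline, after rechecking receptor expression in the sorted cells.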